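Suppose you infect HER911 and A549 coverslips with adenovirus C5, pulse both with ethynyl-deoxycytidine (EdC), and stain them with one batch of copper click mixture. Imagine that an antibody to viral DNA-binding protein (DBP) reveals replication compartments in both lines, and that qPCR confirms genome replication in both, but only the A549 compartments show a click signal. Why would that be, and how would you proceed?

**1. What do the dark HER911 compartments tell you?**

They reflect a failure of labeling. EdC gives no useful adenoviral DNA signal in the E1-complementing lines HER911 and HEK293, even while genomes are being copied. The bright A549 sample shows that the reagents work.

**2. What accounts for the difference between the lines?**

The cause has not been determined. The cells' kinases might fail to activate EdC, or there might be too little cytidine deaminase to turn it into a usable form. These coverslips test neither idea, and the remedy works regardless.

**3. How should you label the next HER911 coverslips?**

Replace EdC with 50 µM 5-vinyl-2′-deoxyuridine (VdU), present from 16 until 20 hours postinfection, and withhold it from one control. Fix and permeabilize the cells, then stain for DBP. Detect VdU with acridine orange–6-methyl-tetrazine (AO-6MT), freshly diluted to 50 µM in PBS, for 4 hours at 37°C. Substituting the conventional tetrazine XFD488-6MT or 5-TAMRA-6MT would leave you without a useful signal again, so use the intercalating AO-6MT.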